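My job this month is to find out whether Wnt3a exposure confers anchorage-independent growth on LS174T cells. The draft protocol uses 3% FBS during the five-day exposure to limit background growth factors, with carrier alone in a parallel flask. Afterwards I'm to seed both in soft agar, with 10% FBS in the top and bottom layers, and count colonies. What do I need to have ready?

LS174T already grows in agar when it comes out of 10% FBS. After about five days in 3% it grows poorly, even with full serum in both layers. That's bench lore more than a settled finding, but it describes my schedule exactly. If Wnt3a simply kept the cells' usual ability intact, my two flasks would make it look as though it had conferred one.

So the main thing I need is a third flask, with carrier in 10% FBS. The 3% carrier flask stays, since it tells me what Wnt3a does in reduced serum. I'll harvest all three the same way and seed 5,000 viable cells per well in a 96-well plate. The 10% control should give colonies reliably in 10 to 20 days, and if it doesn't, I'll troubleshoot before interpreting anything.

Similar counts from the two carrier flasks would mean the draft protocol is fine for this schedule. If the 3% flask gives fewer, I'll repeat with both controls plus Wnt3a in 10% FBS, and claim a gain over normal growth only if that arm outgrows carrier in 10%.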